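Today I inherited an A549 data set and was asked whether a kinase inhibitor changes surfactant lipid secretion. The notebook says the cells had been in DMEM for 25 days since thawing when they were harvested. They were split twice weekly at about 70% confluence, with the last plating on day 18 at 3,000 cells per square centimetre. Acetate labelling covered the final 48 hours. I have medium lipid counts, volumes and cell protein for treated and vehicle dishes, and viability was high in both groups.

Does 25 days matter here? Secretion falls and phosphatidylglycerol synthesis nearly vanishes when A549 cells sit for weeks in one dish, probably through crowding. These cells were split before confluence throughout, however, and their final plating came seven days before collection. They are ordinary one-week monolayers, so I have no reason to repeat the experiment.

I will do the standard calculation, multiplying lipid counts per millilitre by medium volume and dividing by cell protein. Then I will compare inhibitor with vehicle across replicates and report the difference with its uncertainty.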